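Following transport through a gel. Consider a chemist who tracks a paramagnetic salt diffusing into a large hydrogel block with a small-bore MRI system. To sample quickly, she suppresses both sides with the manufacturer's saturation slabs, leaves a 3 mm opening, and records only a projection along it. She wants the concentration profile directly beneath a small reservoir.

Her projection sums everything left unsaturated, and thick slabs fade so gradually that this region may greatly exceed the opening. Its width must be measured on each instrument. She should image a uniform gel with phase encoding and identical timing, first unsaturated, then with gaps decreasing from about 3 mm. Some instruments require overlapping slabs, but she should continue only while the centre retains enough signal, since narrowing darkens it too. If the usable column remains too broad, thin, sharp bands should define its borders, with thick bands covering the remainder.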